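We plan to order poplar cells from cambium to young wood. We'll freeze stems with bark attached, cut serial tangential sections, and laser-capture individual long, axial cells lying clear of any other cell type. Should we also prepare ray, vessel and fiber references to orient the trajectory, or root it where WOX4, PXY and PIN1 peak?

Letting three genes name a population is risky whenever another population in the sample shares them, because it inherits the name. In protoplasts from debarked stems, ray parenchyma can top that ranking, and even look cambial in situ, turning an endpoint into an origin. Experience differs between labs, so those preparations need checking against microdissected transcriptomes.

That mistake requires ray cells in the data, however. You will be choosing axial cells by sight, leaving the rays on the slide, and keeping the bark preserves the cambium for you to sample. Skip the extra references and root the trajectory at the WOX4, PXY and PIN1 peak.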